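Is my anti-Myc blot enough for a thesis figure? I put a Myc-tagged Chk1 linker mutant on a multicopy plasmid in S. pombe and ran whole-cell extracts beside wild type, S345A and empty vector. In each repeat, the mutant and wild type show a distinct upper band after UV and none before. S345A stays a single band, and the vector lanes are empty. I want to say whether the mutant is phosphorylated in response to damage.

Yes, you can score it as positive from that blot.

Whole-cell blots cause trouble when a mutant seems not to shift. Only a small share of Chk1 moves up under multicopy expression, and a mutation may shrink that share until it is invisible, even with wild type shifting in the next lane. Such a mutant needs immunoprecipitation from about 10 mg of protein, followed by phospho-S345 and tag blots, before anyone calls it negative.

Your mutant gains a distinct upper band every time you irradiate it, so its response is already within reach of the direct blot. Enrichment would not change the call.

Show the untreated and irradiated lanes together with your controls, mark the slower band, and give the UV dose, recovery time and number of repeats. State that the mutant undergoes damage-induced phosphorylation, as judged by mobility shift, when expressed from a multicopy plasmid. Keep the claim to that, since a shift does not identify the modified residues or establish that the checkpoint works.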